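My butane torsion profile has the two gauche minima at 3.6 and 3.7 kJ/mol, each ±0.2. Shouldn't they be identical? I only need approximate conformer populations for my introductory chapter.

Yes, the true values are identical by symmetry, and your results agree with that. The two gauche wells are mirror images, but a finite simulation samples them slightly differently. Your gap of 0.1 kJ/mol is well within the uncertainty on the difference, about 0.3 kJ/mol if the errors are independent, so there's nothing to fix or rerun.

Assuming the values are free energies relative to the trans minimum, you can get the populations as follows:

1. Average the two minima to get 3.65 kJ/mol. Keep ±0.2 as a conservative uncertainty, since both share the same trans reference.

2. Calculate the Boltzmann weight of each gauche well relative to trans. At 298 K, RT is 2.48 kJ/mol, so the weight is exp(−3.65/2.48), or about 0.23.

3. Normalize, remembering to count both gauche wells. The total weight is 1 + 2 × 0.23 = 1.46, which gives about 69% trans and 31% gauche, or just under 16% in each gauche well.

Your error bars move the trans fraction by only about two percentage points, and the result is in the usual range for butane near room temperature. If you simulated at another temperature, use that in RT.

Using only the minima treats the three wells as equally wide, which is fine for an introduction. If you later want more precise populations, integrate exp(−F/RT) over each well, dividing the profile at the barrier tops near 0° and ±120°.

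For the chapter, you could write: "The two gauche conformers are equivalent within statistical uncertainty and lie about 3.7 kJ/mol above trans, corresponding to approximately 70% trans and 30% gauche at 298 K."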